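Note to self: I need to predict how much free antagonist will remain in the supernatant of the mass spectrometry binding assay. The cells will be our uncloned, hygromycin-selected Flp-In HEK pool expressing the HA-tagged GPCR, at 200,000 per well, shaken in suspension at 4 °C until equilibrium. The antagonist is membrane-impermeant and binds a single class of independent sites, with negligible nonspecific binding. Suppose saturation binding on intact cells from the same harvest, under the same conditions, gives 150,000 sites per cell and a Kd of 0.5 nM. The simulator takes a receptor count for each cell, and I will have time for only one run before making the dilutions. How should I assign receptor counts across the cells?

The quantity I need is the free antagonist concentration in a shared, well-mixed supernatant at equilibrium. With 200,000 cells and 150,000 sites per cell, each well holds thirty billion sites, or about 50 femtomoles. In an illustrative 100 µL, that is 0.5 nM, equal to the Kd, so depletion could be substantial.

The pool is uncloned, and although Flp-In integration tends to narrow expression, it may include dim or silent cells. The question is whether that spread changes the supernatant. Every site is independent, has the same affinity and sees the same free concentration, so fractional occupancy is the same on every expressing cell. Total binding is that occupancy multiplied by the sum of the sites. A uniform population therefore removes exactly as much ligand as one in which half the cells have nothing and half have 300,000 sites.

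The saturation measurement already averages over any silent cells, so discounting for them would count them twice. Intracellular receptors do not need a correction either, because the antagonist cannot reach them and the measurement used intact cells. Trafficking should be minimal at 4 °C, and using the same harvest removes drift between passages. Highly expressing cells might show more local rebinding, but that affects the approach to equilibrium and leaves the endpoint alone. Nonspecific binding is negligible, so there is no further cellular sink to model.

What remains is mass balance, with total antagonist equal to free plus bound. In the 100 µL example, adding 0.5 nM should leave about 0.31 nM free and 0.19 nM bound. Drawing counts from a distribution would only introduce an unmeasured width and a chance of shifting the mean by mistake.

I will assign exactly 150,000 receptors to each of the 200,000 cells and use the single run with a Kd of 0.5 nM and the actual well volume. Before making the dilutions, I will compare one output with the binding quadratic by hand to confirm that the simulator accounts for depletion. Under the stated conditions, I am very sure that uniform counts lose nothing for this prediction.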